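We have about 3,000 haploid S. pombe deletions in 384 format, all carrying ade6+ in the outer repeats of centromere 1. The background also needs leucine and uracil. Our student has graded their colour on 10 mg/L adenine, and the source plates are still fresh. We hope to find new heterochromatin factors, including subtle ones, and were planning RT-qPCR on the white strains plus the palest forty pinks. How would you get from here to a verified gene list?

Build your shortlist from growth without adenine, and drop the forty places set aside for pinks. White colonies and strong growth identify severe defects about equally well. For partial defects, however, expect intermediate growth to be around four times richer in known silencing genes than intermediate colour. Deletions may alter pigment independently of silencing, although that explanation is untested.

1. Pin the library in quadruplicate onto PMG with leucine and uracil but no adenine. Include wild type, clr4Δ as a strong control and sir2Δ as a mild one. Pin an adenine-supplemented copy to reveal sick strains.
2. Incubate at 32°C for about five days, adjusting the time until sir2Δ is distinguishable from wild type.
3. Grade colony size as 1 for strong growth, 2 for intermediate, 3 for slightly above wild type and 4 for wild type.
4. Keep every strain graded 1 or 2, even if it was red. Your student's colour grades are supporting information only.
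5. For each class of each readout, divide the number of known silencing genes by the number of strains. Extend the growth list if known genes continue into grade 3, and make sure mild ones are represented.
6. Confirm the deletions by PCR, both in hits and in known genes that failed to score.
7. Measure native centromeric transcripts by RT-qPCR, looking for at least double the wild-type level. Retest negatives with ura4+ at the same site to distinguish adenine-specific artefacts from general effects on reporter silencing.

Support for this cutoff is semi-quantitative and limited to one insertion site, so step 5 matters, especially if your site differs. Known-gene fractions only approximate accuracy, and some colour-only hits may be real. Growth can also miss weak effects, such as those of SHREC mutants, and this screen will not address essential genes or enhanced silencing.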